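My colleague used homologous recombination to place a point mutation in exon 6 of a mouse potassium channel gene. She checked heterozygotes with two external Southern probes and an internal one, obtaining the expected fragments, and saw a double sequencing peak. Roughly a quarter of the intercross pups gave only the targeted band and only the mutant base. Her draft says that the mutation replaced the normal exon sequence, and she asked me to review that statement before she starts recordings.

Her statement is supported, and she can start recording.

The time to doubt such a claim is when all the evidence comes from animals that still have an untargeted chromosome. Targeting can duplicate a stretch longer than the diagnostic fragments, leaving a normal exon next to the engineered one. Every band then has its predicted size. The extra normal exon goes unnoticed because a heterozygote is expected to show a normal band and base anyway.

I reviewed her evidence in four steps.

First, I compared the external probe fragments with her map. They show the intended structure on both sides of the targeted exon, and the internal probe reveals no unexpected fragment.

Second, I checked the position of the double peak. It establishes that the intended base is present, although its height is too rough a measure for counting copies.

Third, I looked for animals with no untargeted chromosome, and her intercross has already provided them. This is the deciding evidence. If the targeted chromosome had kept a normal exon, even pups inheriting it from both parents would show a normal band and a mixed peak, and they would resemble heterozygotes. Her homozygotes show neither, in assays that readily detect normal sequence in heterozygotes. A retained normal copy is therefore excluded.

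Fourth, I compared the wording with that evidence. She claims that the normal sequence was replaced, and its disappearance from homozygotes demonstrates this. A null cross or a dosage assay would revisit a settled question, and there is no abnormal finding to justify genome sequencing or pulsed-field mapping.

I recommended keeping the sentence and including a homozygote lane and trace in the figure. She can genotype the colony as usual and compare channel currents among wild-type, heterozygous and homozygous littermates.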